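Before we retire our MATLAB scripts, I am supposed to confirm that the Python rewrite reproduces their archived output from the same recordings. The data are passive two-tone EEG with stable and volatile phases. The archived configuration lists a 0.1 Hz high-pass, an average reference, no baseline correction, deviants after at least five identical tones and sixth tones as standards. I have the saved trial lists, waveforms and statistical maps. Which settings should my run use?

That configuration gives me a moment's pause. Under this preprocessing, five-repetition labels can show a large overall mismatch negativity and still overlook its being greater in stable than volatile phases. If I were planning a fresh test of that contrast, I would specify at least two preceding identical tones and equalise standards and deviants at every run length.

But my task is to find out whether two programs do the same thing. New labels would put different trials in the averages, and I could no longer tell a coding error from a change of method. The original rule is the correct one for this job.

I will copy every archived setting, confirm that the selected trial indices agree, and then compare the phase averages and the statistical maps. If the archive holds a null interaction, a faithful rewrite should return that same null. I am running it with five repetitions and sixth-tone standards, and tracing any disagreement to the first stage where it appears.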